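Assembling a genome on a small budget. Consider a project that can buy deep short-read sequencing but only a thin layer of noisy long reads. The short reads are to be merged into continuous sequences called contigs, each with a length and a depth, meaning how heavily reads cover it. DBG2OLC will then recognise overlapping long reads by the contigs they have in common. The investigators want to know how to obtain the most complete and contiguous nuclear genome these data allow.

Treat the choice of contigs as something to test. More input does not always give more output. In the inbred, repeat-rich spider Stegodyphus dumicola, with about 9× PacBio coverage, filtering by depth and length removes most contigs and still makes the assembly longer and more contiguous. The benefit has not been established for other species, less repetitive genomes, Nanopore reads or other contig assemblers, so a new project should proceed as follows.

1. Build the contigs, for instance with SparseAssembler. Plot depth against length and read off the depth, D, at which long contigs concentrate.

2. Make three input files. The first is unfiltered, the second holds contigs longer than 300 bp, and the third further requires a depth between 0.5D and 1.5D. Always take D from the project's own data. For a heterozygous organism, try a lower minimum as well, because separately assembled alleles have about half the usual depth.

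3. Run DBG2OLC on each file, changing nothing else. A starting point, tuned on the spider, is `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1`. Include `LD 0` so that each run recomputes its compressed reads. Long reads under 1 kb can be dropped from all runs.

4. Tabulate total length and N50. To find N50, add up the pieces from longest to shortest and note the length of the one that reaches half the total.

5. If a filtered run leads, polish it and the unfiltered control, for example with Pilon, using every quality-passed short read.

6. Compare their quality, since duplication can raise total length and false joins can raise N50. Use BUSCO to score completeness and duplication of conserved genes, and measure how well short reads map back. Short reads can overlook false joins, so map the long reads too and count places where several stop aligning together.

Retain all contigs when filtering brings no improvement or degrades these checks. In the remaining cases, choose length filtering alone if it matches or beats the combination, and choose both filters if they come out ahead.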